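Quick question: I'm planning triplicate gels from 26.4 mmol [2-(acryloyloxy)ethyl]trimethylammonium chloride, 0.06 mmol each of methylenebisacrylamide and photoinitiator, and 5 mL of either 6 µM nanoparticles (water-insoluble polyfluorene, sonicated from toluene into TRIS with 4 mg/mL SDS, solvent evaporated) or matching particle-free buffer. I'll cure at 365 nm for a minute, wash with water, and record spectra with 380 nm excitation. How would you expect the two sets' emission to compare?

Let's start with what can emit. Polyfluorene absorbs strongly near 380 nm and fluoresces blue, even as a solid. The acrylate network, TRIS and SDS have no comparable chromophore, so our blank should give only scatter and perhaps a faint signal from initiator residues.

Could we wash the particles out, since nothing bonds them to the gel? We have about one crosslinker per 440 monomers, so this charged network will swell considerably in water. However, it forms around the particles at roughly 50% monomer by weight, leaving it well entangled. Particles tens of nanometres across should stay trapped, any remaining sulfate coating attracts them to the cationic chains, and the polyfluorene cannot dissolve. We would need nearly complete loss to erase the contrast, so dimming through swelling is much more plausible.

What about mixing? Roughly 2.5 M cationic monomer overwhelms the SDS charge and could cause clumping. That might make the gels hazy or uneven, but the chains are already packed together within each particle, so bringing particles into contact should not switch off their emission.

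We also excite the polyfluorene while curing at 365 nm with radicals present, which could bleach it or create green-emitting fluorenone defects. To lose the blue signal, we would need damage across most of the particles. With only a minute of exposure, abundant acrylate competing for radicals, and polymerisation consuming oxygen, partial dimming is more likely.

So we expect the nanoparticle gels to be clearly blue fluorescent, with a main band around 420 to 440 nm and weaker vibronic bands extending towards 500 nm, while the particle-free gels stay near background. We should compare them at similar swelling and thickness, because both determine how much polyfluorene sits in the beam.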